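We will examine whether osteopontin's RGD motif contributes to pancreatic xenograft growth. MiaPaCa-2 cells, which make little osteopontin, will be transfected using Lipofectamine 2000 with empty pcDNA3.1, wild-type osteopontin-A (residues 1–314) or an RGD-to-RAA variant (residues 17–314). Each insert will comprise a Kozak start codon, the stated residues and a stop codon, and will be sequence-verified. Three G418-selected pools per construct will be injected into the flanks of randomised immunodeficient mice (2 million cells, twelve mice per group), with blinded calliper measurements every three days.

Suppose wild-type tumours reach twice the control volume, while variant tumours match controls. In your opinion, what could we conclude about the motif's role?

The variant begins at residue 17, and residues 1–16 of osteopontin are its signal peptide. The wild-type protein will enter the secretory pathway and leave the cell. The variant, given only a start codon in place of that sequence, will be made in the cytosol and either remain inside the cell or be degraded. Sequence verification will not flag this, because the insert will match its design.

This matters because the RGD motif acts by binding the extracellular face of integrins. A protein that is not secreted cannot reach that site, whether it carries RGD or RAA. It also loses its other extracellular activities, including those independent of RGD. Variant tumours would therefore be expected to match controls even if the motif were entirely dispensable. Independent pools, randomisation and blinding make the volume comparison reliable, but cannot separate two changes built into the same construct.

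You could conclude that full-length osteopontin-A promotes growth in this model, but the result would not establish any role for the RGD motif.

Rebuild the RAA variant as residues 1–314, and confirm comparable osteopontin levels in conditioned medium from wild-type and variant pools before injecting mice. Use an antibody whose epitope lies away from the mutation. If an equally secreted variant still gives control-sized tumours, that would be good evidence that the growth advantage requires the motif.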